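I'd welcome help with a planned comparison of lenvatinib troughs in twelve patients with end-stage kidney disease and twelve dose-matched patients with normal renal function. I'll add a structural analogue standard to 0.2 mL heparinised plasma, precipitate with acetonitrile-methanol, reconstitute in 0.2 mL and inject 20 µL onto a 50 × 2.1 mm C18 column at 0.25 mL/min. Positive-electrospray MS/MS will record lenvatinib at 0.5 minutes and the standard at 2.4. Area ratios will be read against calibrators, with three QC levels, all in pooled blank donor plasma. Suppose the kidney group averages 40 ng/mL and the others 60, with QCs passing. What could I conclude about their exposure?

Electrospray response depends on what else enters the source with the analyte, and an internal standard corrects for this only if it experiences the same conditions. A 50 × 2.1 mm column holds roughly 0.11 mL of mobile phase, so at 0.25 mL/min unretained material emerges at about 0.45 minutes. Your lenvatinib is essentially in that front, alongside the salts and polar metabolites that protein precipitation leaves behind. The analogue arrives nearly two minutes later and cannot track their effect.

This matters because your groups differ in exactly those components. Plasma in end-stage kidney disease contains much more urea, creatinine and other retained polar solutes, which could plausibly suppress the lenvatinib signal by an extra third. That would make a true 60 ng/mL read as 40. Your QCs would still pass because they share the calibrators' donor plasma, and more patients would not average away a bias tied to the group.

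You therefore could not conclude that exposure is lower in kidney disease. The gap could be real, analytical or both.

Start the gradient with less organic solvent and use a compatible weak reconstitution solvent, so that lenvatinib elutes well clear of the front, and use a co-eluting isotope-labelled lenvatinib standard. Confirm accuracy by spiking known amounts into about six individual plasmas from each population, then reassay. If 40 versus 60 persists beyond between-patient scatter, it would support lower total trough concentrations in the kidney group.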